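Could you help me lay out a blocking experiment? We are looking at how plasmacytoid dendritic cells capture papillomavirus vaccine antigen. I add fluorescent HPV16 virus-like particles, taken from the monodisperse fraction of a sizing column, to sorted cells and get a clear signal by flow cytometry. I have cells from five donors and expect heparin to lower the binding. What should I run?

Your signal arises when suspended particles diffuse to a cell, attach and survive the wash. These particles can bind heparan sulfate, so soluble heparin can occupy their attachment sites first.

That expectation becomes unreliable when virus is held in an intact cell-surface matrix, as with HTLV-1, where heparin may promote adhesion instead. Your column fraction contains dispersed particles with no such matrix, so a standard competition assay is appropriate.

1. Choose a particle dose below saturation, and keep it and the cell number constant.
2. Preincubate the particles with buffer or a heparin dilution series for 30 minutes.
3. Add them to cells for an hour at 4 °C, wash, and record median fluorescence on live single cells.
4. Subtract the cells-only background, then calculate percent inhibition as 100 × (1 − treated / untreated) for each donor.
5. Plot inhibition against dose, showing all five donors.

If binding declines with dose and viability is steady, read that as competition for attachment, just as you intended.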